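A sum can stay still while its parts move in opposite directions. Adjust ultraviolet and green lamps until walking honey bees spend equal time in each, and most bees will enter green first. Ultraviolet probably holds its fewer visitors longer, so that two real biases add up to apparent indifference. Any total built from unlike responses can conceal them in this way.

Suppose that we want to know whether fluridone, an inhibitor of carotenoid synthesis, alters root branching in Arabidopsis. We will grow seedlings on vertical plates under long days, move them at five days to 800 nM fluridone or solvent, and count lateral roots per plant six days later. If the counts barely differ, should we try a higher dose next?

Each count covers root made before treatment and root made during it. If these respond oppositely, gains on one will pay for losses on the other. Laterals per plant then correspond to the bees' total time, and the two stretches of root to entering and staying. We would call an active compound inactive, and a higher dose would leave the two responses just as entangled.

The bees cannot tell us which stretch gains. That is a fact about Arabidopsis: fluridone increases lateral number on the pre-existing root, apparently through a temporary rise in auxin, and sharply reduces it on new growth. A higher density of laterals is therefore more than an artefact of shorter roots, and counting only new growth misses the induction.

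Keep the dose and change the scoring. Mark each root tip at transfer and image daily. At three to four days, count emerged laterals above and below the mark separately, and compare each zone's count and length with those of the same zone in solvent controls.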